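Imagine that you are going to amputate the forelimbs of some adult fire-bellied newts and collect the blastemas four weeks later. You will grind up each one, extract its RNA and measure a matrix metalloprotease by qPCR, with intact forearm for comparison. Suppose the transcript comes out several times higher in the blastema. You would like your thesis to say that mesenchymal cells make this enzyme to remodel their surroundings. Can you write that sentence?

Not yet, because you ground up the blood too. A newt's red cells keep their nuclei, carry metalloprotease and growth factor transcripts, and pile up in blastema vessels. Newtic1 is enriched in bulk blastema RNA, yet its protein marks those red cells. That link to enrichment hasn't been established for metalloproteases, and labs get different results, so you have to check your own gene.

Start with qPCR on whole blood. If it's positive, test purified erythrocytes, because white cells could be responsible. If it's negative, keep going, since cells at the wound can differ from those in circulation.

Now comes the step that matters most. Cut sections at four weeks, the very stage you measured, because the clumps build over time. Stain for your target, identify red cells and vessel walls, and ask whether the signal is inside vessels. A nucleus won't tell you that a cell is resident! Secreted enzymes travel, so try in situ hybridization too, comparing globin-positive cells with their neighbors.

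Until you've located the signal, write “enriched in whole blastema, with erythrocytes a possible source.”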